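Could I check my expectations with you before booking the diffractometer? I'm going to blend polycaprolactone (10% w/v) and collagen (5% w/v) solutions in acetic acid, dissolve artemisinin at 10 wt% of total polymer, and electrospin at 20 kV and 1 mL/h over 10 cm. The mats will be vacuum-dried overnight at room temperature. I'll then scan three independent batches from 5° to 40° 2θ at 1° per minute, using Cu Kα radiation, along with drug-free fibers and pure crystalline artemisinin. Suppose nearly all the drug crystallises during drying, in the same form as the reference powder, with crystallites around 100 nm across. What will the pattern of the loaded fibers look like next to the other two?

We can sketch the two references first. Pure artemisinin should give many sharp reflections, with prominent low-angle lines near 7° and 12° 2θ for the usual orthorhombic form. The drug-free fibers should show polycaprolactone peaks near 21.4° and 23.7°, on a broad halo from amorphous polymer and collagen.

Now we ask whether there is enough drug to see. Ten parts per hundred of polymer is about 9% of the mat, and we are supposing nearly all of it is crystalline. Laboratory detection limits for a well-crystallised organic in a polymer are roughly 1 to 5%. Drug and matrix absorb X-rays similarly, the strong low-angle lines fall clear of the polycaprolactone peaks, and 1° per minute is a reasonably slow scan. We would need several times less crystalline drug before disappearance became likely. A very thin mat could still give poor counts, so we should stack layers on a low-background holder.

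Could the small crystallites smear those lines away? The Scherrer relation gives us 0.9 × 0.154 nm divided by 100 nm, or about 0.08° of broadening at low angles. That is comparable to the instrumental width, so the peaks stay sharp. We would need crystallites nearer 10 nm for serious smearing. Alignment within the fibers may change relative intensities, but is unlikely to remove every strong line.

We should therefore expect the loaded fibers to look like the drug-free pattern with small but distinct artemisinin peaks added at the reference positions, clearest around 7° and 12°. They will be much weaker than in the pure powder, roughly a tenth as intense for comparable amounts of sample, and perhaps slightly broader. Minor lines and those under the polymer peaks may be lost, but the drug should be recognisably crystalline, so the booking is worth making.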